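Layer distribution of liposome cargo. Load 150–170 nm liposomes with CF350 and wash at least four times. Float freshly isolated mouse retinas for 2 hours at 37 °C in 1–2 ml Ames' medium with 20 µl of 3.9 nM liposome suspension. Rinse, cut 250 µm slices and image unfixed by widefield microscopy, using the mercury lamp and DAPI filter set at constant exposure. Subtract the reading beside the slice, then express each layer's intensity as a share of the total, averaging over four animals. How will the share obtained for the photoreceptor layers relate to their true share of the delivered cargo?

The dose is about 80 fmol of liposomes. Assuming roughly 1,000 dye molecules each, corresponding to millimolar loading, the bath contains about 80 pmol of CF350. Uptake of 0.1–1%, a rough allowance, would deliver 0.1–1 pmol across the retina.

Against this stands the tissue's own fluorescence. A mouse retina contains roughly 500 pmol of rhodopsin. Handling light and the mercury lamp bleach it, and living outer segments reduce the released retinal to retinol within minutes to tens of minutes. Without pigment epithelium, little is cleared. Retinol is excited in the near ultraviolet and emits into the DAPI band. Even if it is 10–100 times dimmer per molecule than CF350, hundreds of picomoles would rival or exceed the cargo signal. NAD(P)H in the mitochondria-rich inner segments adds more.

Subtracting the reading beside the slice removes neither source, and averaging animals preserves the bias. Autofluorescence elsewhere offsets it only partly, since retinol is concentrated in the photoreceptors.

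The photoreceptor share will therefore most likely be overestimated, especially at the outer segments, and could look substantial with no delivery at all. A far-red cargo is the best remedy. Otherwise, dye-free retinas with matched light exposure and timing must be subtracted layer by layer before calculating shares.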